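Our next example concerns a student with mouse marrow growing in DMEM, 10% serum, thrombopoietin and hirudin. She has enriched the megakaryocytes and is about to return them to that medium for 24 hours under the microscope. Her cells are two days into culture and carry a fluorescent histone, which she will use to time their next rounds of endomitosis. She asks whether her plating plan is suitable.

Recall when going back into growth medium costs us something. If cells are mature and we want proplatelets within 24 hours, we move them into serum-free DMEM right after the gradient. That seems to arrest them in G1, where proplatelets form, and it works in marrow cells even without their customary hirudin. Findings differ among laboratories, so you would confirm the gain by dividing your own preparations between the two media.

Now look at what she has. These are day-two cells, and she is timing endomitosis. They are still maturing, and continued cycling is the very thing she needs to see. Holding them in G1 would suppress those events and could limit their ploidy.

Her plan is therefore right. She should resuspend them in warm DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin, and keep them at 37 °C with carbon dioxide. She can then image every few minutes under gentle illumination and time each event from chromosome condensation to decondensation.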